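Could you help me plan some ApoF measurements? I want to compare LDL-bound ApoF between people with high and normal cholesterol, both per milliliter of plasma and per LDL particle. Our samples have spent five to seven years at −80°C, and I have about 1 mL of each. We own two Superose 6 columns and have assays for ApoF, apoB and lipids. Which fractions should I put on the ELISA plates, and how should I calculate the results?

Assay everything from before LDL until past albumin, because most of the ApoF you want will no longer be on LDL. During prolonged freezing it dissociates and appears at about 96 kDa. LDL fractions alone could give you two groups near zero. Unopened aliquots are affected too, and a quick freeze-thaw test will not reveal such a slow change.

1. Choose samples so that the groups have similar storage times.
2. Measure plasma lipids, then filter at 0.45 µm. Filtering spares ApoF but can remove up to half the triglyceride. Save some unfractionated plasma.
3. Connect the columns in tandem, inject 250–500 µL and collect 1 mL fractions.
4. Identify LDL from cholesterol and the 96 kDa position from size standards.
5. Plot ApoF for every fraction in the range. Use the valleys to delimit the LDL, 470 kDa and 96 kDa peaks.
6. Multiply each concentration by its fraction volume and total the amounts within each peak.
7. Calculate **original LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF**. This step matters most. Leave out the 470 kDa peak, which belongs to HDL and appears stable in storage.
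8. Divide by the injected plasma volume. Expect something near 1 µg/mL in people with normal lipids.
9. For the per-particle value, divide the amount from step 7 by apoB across the whole LDL peak, both in moles. Using only the central fractions would inflate the ratio.
10. Confirm that the three peaks recover the ApoF in unfractionated plasma to within about 10%. If you can, also run fresh plasma, where the 96 kDa peak should be missing.

Describe your values as reconstructed. The approach has had little validation, so trust group comparisons more than individual values, and do not replace the measured sum with a fixed multiplier.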